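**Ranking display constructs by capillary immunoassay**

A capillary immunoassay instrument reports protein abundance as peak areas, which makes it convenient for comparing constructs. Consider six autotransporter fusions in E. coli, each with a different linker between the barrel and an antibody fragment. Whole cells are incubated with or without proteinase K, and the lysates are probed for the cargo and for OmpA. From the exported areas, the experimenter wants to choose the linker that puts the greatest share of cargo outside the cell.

Ranking by cargo loss could select the linker that damages cells most. A difficult fusion can let protease into the periplasm, where about half the soluble protein may disappear while OmpA barely changes. A halved cargo peak can therefore arise without display, however precise the instrument.

Probe every lysate for a soluble periplasmic protein such as SurA. Each construct needs its own measurement because each stresses the envelope differently. Divide the digested peak area by the mock area to obtain F for the fusion and S for SurA.

Where F and S agree within replicate variation, exposure has not been demonstrated. Where F is clearly smaller, 1 − F/S approximates the exposed share. This correction is unvalidated and assumes equal loss of internal fusion and SurA, so it cannot settle close rankings. If S is low, keep the conclusion qualitative and repeat with weaker induction.

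Before choosing a linker, confirm exposure by immunofluorescence of unpermeabilized cells alongside displayed and periplasmic controls. Partial losses supported by OmpA alone should be listed as undetermined.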